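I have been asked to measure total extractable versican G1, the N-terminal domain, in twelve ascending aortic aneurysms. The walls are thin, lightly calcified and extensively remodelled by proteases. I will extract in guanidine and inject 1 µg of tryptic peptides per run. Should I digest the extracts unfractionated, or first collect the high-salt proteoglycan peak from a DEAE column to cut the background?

The column would hold the molecule by one part while I measure another. Whenever a cleanup relies on a property that only some of the target has, the rest leaves with the waste and the total reads low. Soil scientists meet this when they rinse separation salts from a mineral fraction: the carbon that doesn't stay with the particles goes down the drain too.

My handle would be the negatively charged glycosaminoglycan chains. Proteases cut G1 away from these, and the resulting fragment, versikine, elutes before the high-salt peak. I would understate G1, most severely in the walls with most cleavage.

Could the cleaner background repay the loss? I can't deduce that, but the limited evidence in aneurysmal aorta says no. Proteoglycans gain only about threefold overall, and G1 peptides come out weaker than in the extract. The C-terminal G3 domain tends to rise, so a whole-protein value could conceal the drop.

I'll therefore deglycosylate and digest the unfractionated extracts, and report G1 separately. If we later want the chain-bearing forms, I'll reserve some extract, keep every column fraction, and blot for versikine, which should favour the extract and early peak.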